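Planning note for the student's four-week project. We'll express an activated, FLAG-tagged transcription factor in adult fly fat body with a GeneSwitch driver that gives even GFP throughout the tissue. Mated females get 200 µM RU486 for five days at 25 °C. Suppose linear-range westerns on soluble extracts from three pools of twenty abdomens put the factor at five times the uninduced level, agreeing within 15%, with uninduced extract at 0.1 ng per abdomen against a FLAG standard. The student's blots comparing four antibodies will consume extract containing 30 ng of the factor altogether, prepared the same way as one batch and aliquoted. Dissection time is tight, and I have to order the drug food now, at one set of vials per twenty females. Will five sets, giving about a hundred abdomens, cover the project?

Five times 0.1 ng is 0.5 ng per induced abdomen, so a hundred should give about 50 ng, and you need sixty to reach 30 ng. What matters is whether anything between feeding and loading could use up that margin.

Females may eat drug food unevenly, but three pools of twenty already average over that, at the dose and duration you will use. The uninduced signal is consistent with ordinary GeneSwitch leak, and since it was calibrated against a FLAG standard and the comparison was in the linear range, multiplying by five is legitimate.

Once made, an activated factor could be degraded, shrink the fat body, or bind chromatin and leave with the pellet. Some might also be discarded with the lipid layer. Those would matter if you were estimating yield from total expression, but you measured what remained in the soluble extract, and the batch will be prepared the same way. Those losses are already counted. Aliquoting avoids repeated thawing, and differences among the antibodies do not change a requirement already set at 30 ng altogether.

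What the measurement does not count is flies that die or dissections that fail. Taking a yield 15% below your estimate, and assuming for planning that you also lose fifteen females, 85 abdomens at 0.425 ng still give about 36 ng. Even at that lower yield, 71 usable abdomens would be enough, and nothing you describe suggests losses that heavy.

Yes, five sets should cover the project, and I am confident enough that I would not spend dissection time on a sixth. Order the five.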